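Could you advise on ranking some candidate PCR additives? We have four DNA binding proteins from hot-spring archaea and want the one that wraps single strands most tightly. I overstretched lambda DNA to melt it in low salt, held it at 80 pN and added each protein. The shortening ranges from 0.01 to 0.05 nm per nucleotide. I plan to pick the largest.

Your ranking may reflect strand coupling. Melted DNA usually keeps its slack complement, and a protein that joins the strands divides the load, shortening the tether without wrapping anything.

From a bare ssDNA curve in your buffer, subtract the extension at 40 pN from that at 80 pN. Expect about 0.05 nm/nt, so partial or complete coupling could cover your whole range.

Then tether one strand by both ends, digest its partner, and retest under identical conditions, confirming high occupancy. Rank the proteins on that substrate, including lower forces, where wrapping is less suppressed.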